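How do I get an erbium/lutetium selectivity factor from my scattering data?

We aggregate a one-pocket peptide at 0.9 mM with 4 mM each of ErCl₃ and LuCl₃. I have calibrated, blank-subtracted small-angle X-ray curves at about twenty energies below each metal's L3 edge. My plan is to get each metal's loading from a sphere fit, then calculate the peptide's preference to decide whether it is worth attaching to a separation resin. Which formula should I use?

Use α = (x_Lu/x_Er)/([Lu]/[Er]), with unbound concentrations in brackets, but make sure each x counts only peptide-bound ions. Your aggregates may also contain accumulated chloride salts, which blanks leave behind. A plain sphere fit can then overstate loading about tenfold, and indiscriminately trapped salt would pull α toward one.

Model lognormal spheres containing complex, peptide-free salt and water. Each solute's number density is n = φdN_A/M, using its own volume fraction, density and formula mass. For the resonant metal, m = x·n_complex + n_salt, counting only that metal's salt. The contrast is Δρ = Σ(nZ − φρ_water), summed over all solutes with Z electrons each.

At each edge, decompose I = I_S + 2f′I_C + (f′² + f″²)I_R. Fit those terms jointly to Δρ²P, ΔρmP and m²P, where P is the absolute-scale sphere factor. Only x goes into α.

Scattering cannot fix the partition uniquely, so map chi-squared over x under reasonable density and fraction bounds, and carry that range into α. This approach has had little validation. Before making resin, assay washed pellets by ICP-OES and ultraviolet absorbance, and use those loadings if the range is wide.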